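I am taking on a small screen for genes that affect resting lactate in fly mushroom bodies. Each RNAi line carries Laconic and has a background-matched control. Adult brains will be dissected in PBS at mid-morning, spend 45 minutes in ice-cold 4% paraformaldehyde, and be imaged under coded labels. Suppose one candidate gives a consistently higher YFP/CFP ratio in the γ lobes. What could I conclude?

The reading would come after a step that seems bound to destroy it, which tempts me to call any difference spurious. But a process can wreck most of a sample and spare the little that is measured. Collagen IV still gives a strong mass spectrometry signal after collagenase digestion, probably through end domains that resist cutting.

For me, the lactate may be gone while the sensor possibly keeps the shape it had at fixation. If I discounted the result merely because the brains were dead, I could throw away a true hit.

This fixation leaves relative resting differences readable with both Laconic and Pyronic. A higher Laconic ratio would therefore suggest less lactate, as it does when lactate dehydrogenase is knocked down in these lobes. I will include that knockdown as a benchmark, keep dissection delays equal, and check that a 40 mM lactate bath before fixation lowers the ratio. I will also test any hit with Pyronic in separate flies, where an opposite shift would argue against a common optical artifact. I could then report the direction of the change, without claiming a concentration or a flux.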